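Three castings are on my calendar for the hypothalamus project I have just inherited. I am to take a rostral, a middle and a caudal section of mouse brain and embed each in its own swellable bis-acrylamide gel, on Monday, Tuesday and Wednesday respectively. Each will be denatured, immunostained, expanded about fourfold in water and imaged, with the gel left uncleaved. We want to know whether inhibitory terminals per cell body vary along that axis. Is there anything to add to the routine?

The three castings go onto three different sections, so each piece of tissue meets only one polymerization. That settles how I should handle them.

Repeated casting in mouse brain does bring an extra step to mind. When a new gel is formed inside an uncleaved bis-acrylamide gel, the older network still has vinyl groups that can take part. Bench experience, though not a quantified comparison, shows better fidelity if the older gel is quenched with persulfate and TEMED and washed beforehand. Whether that works by keeping networks apart or by loosening the specimen for its next expansion, it prepares a gel to receive another one.

My Monday gel never receives another one. Tuesday's monomer goes onto fresh tissue, and so does Wednesday's. There is no interval between castings within any specimen, and so nothing to insert.

I will anchor, embed, denature and stain each section as usual, expand it in water until its size is stable, and count terminals per cell body. The calendar stays as it is.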